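Read hastily, a protein's disappearance from protease-treated bacteria proves that it sat on their surface. But engineered cells can leak, letting the enzyme digest internal protein too. An anchored control may survive anyway, possibly because it is sheltered.

My other reading concerned Coomassie dye, added to move intact protein complexes through a gel. It sometimes detaches ATP synthase's head, producing a band that passes for an unfinished enzyme. The mechanisms differ, but both treatments exceed their assignment without making it obvious.

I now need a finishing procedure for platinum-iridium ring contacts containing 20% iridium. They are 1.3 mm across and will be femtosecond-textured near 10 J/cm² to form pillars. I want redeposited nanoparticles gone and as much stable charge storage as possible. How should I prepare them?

I too am counting on a treatment to be selective. Calling everything it removes debris would repeat the protease mistake, and a trimmed pillar, like the split enzyme, could look as if it was made that way. I would undervalue the texturing.

Pt-10Ir made at this fluence can shed 5–10 µm chunks in one minute of ethanol sonication, losing capacitance and charge storage while appearing sound. CO₂ snow leaves it similarly stable and generally performing better, with losses up to 2–4 µm. My alloy may differ, so I'll begin with snow and verify it. I'll image matching sites before and after at 1,000×, 5,000× and 20,000×, take the gentlest spray that clears the particles, and check stability over 45 saline cycles.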